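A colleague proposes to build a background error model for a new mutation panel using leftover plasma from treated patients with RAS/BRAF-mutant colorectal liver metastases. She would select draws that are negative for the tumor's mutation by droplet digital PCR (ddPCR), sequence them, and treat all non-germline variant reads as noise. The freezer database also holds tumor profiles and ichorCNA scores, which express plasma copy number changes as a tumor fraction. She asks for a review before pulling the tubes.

The weak step is equating one absent mutation with absent tumor DNA. In this patient population, some ddPCR-negative draws have ichorCNA scores above 5%. That signal is probably, though not certainly, from the tumor, in which case real variants would enter her noise model and raise its calling thresholds.

Discarding everything over 5% would not solve this. At low burden, ichorCNA hovers around that value in some datasets, whereas in many others it drops lower, reaching zero even in samples that contain tumor DNA.

To learn what the tubes are good for, she should score a few healthy samples excluded from the reference panel together with known low-burden patient samples. Plotting scores against positive ddPCR allele fractions below about 5% will show any local floor. Negative draws well above it should be checked for their own tumor's copy number pattern or a second tumor mutation. A match supports a ddPCR miss, and no match leaves the draw unresolved. Another estimator run on the same reads would not provide independent confirmation.

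None of these steps can certify a patient tube as tumor-free. She should keep the confirmed misses as challenge samples for the panel and build the error model from healthy donor plasma.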